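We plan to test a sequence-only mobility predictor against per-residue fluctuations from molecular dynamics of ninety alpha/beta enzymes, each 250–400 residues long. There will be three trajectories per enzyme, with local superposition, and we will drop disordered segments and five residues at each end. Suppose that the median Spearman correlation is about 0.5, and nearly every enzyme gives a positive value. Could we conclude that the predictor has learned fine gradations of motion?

The values being correlated come from a mixture of easily recognised groups. If those groups sit at different average levels, any method that identifies them will track the measurements, even when it knows nothing about variation inside a group.

Removing tails and disorder still leaves you with helices, strands and ordered loops. In NMR ensembles of small proteins, loops usually vary most, and established disorder and B-factor predictors can fail to improve significantly on secondary structure alone. I suspect that your trajectories offer similar easy credit, although its size in simulations of large enzymes needs measuring. If so, 0.5 would overstate the fine detail learned, and consistently positive values might only reflect that every enzyme has loops.

To support your conclusion, the predictor must at least outperform the ranking coil > strand > helix. Predict secondary structure from sequence, since assignments from the trajectories would give the rule information that your predictor lacks. Code helix as 1, strand as 2 and coil as 3, or choose among the six orderings on separate training enzymes. Score the same residues with both methods, averaging tied ranks. Score a structure-based simulator too, because the practical upper reference of about 0.7 for small NMR proteins may not transfer. Then report the median per-enzyme advantage over the rule, and claim skill beyond it only if a Wilcoxon signed-rank test supports that advantage.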